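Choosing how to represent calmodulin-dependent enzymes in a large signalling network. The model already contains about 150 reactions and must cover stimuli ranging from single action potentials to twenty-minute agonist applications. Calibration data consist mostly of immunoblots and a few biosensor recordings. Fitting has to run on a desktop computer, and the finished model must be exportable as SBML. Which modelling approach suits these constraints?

Use deterministic, well-mixed ordinary differential equations, with one shared calmodulin pool and a few kinetic states per enzyme. This fits on a desktop, exports cleanly and contains about as much detail as blots and biosensors can constrain.

1. Represent calmodulin as two independent lobes, each binding a calcium pair, giving four states. This retains the fast and slow responses needed for single spikes.

2. Bind each enzyme to calmodulin by mass action, so competition emerges naturally. Let partly loaded calmodulin bind CaMKII and finish loading there. Add further states only for memory, such as autonomous CaMKII, and model subunits instead of whole holoenzymes.

3. Fix binding constants at published values, respecting detailed balance. Fit perhaps 10 to 20 sensitive abundances and catalytic rates on a log scale, with a scale factor for each blot or sensor.

4. Use a stiff solver in COPASI, or AMICI with pyPESTO, with multiple starts and profile likelihoods. Restart integration at each spike so the solver cannot skip it, and test SBML export and reimport early.

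Equilibrium Hill functions are adequate for scarce enzymes that matter only during slow agonist responses, but they misrepresent brief transients. With limited calcium over seconds or less, both lobes are rarely full together, so assuming equilibrium can overestimate CaMKII autophosphorylation, possibly a hundredfold. The size depends on the stimulus, so check any such shortcut against the kinetic version on a single spike.

Rule-based modelling in BioNetGen is better if combinations of phosphorylation sites are the question, provided the expanded network stays small. Spatial stochastic simulation is best reserved for checking individual nanodomain effects after fitting.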